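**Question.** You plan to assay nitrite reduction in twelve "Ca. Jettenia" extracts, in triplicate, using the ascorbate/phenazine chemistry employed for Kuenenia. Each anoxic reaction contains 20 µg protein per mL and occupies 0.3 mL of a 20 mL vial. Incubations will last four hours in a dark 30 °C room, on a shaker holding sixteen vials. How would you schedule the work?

**Model answer.** The timetable is constrained by a step whose benefit is assumed. Such a step may have unintended effects, and if every sample receives it, replication cannot reveal the bias.

Here the shaker is presumably meant to drive off inhibitory NO. However, limited evidence from Kuenenia shows that shaking lowers activity, even though extra headspace raises it. The cause is unknown, so Jettenia may or may not follow suit. If it does, several batches would yield consistent underestimates.

Schedule a pilot first. Run one extract in three standing and three shaken vials, with enzyme-free blanks for each condition, and compare linear, corrected rates over two to four hours. Plan batches around the shaker only if it improves the rate. Otherwise, keep the large headspace and stand all thirty-six reactions and their blanks on a shelf in one session, staggering starts to allow sampling.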